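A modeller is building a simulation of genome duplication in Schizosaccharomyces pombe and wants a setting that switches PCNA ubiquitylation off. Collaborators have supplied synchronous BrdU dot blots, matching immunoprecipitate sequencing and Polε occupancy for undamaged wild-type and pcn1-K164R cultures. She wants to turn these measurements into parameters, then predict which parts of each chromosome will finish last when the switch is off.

A K164R measurement contains two effects: lost modification and an altered PCNA protein. Ligase deletions remove a modification while keeping the lysine. Since rad18Δ barely slows bulk replication, and neither rad18Δ nor the SUMO ligase deletion pli1Δ detectably lowers bound Polε, those K164R defects probably reflect a weakened protein. Fitting them would exaggerate the switch.

It follows that she needs rad18Δ data, retaining only effects that K164R shares and that do not worsen in the double mutant.

Those effects are local, so the sequencing needs an absolute scale. Depth-normalised enrichment over unreplicated input, E, is proportional to a bin's replicated fraction divided by global progress, G. Taking G as dot-blot signal over its final value gives:

Replicated fraction = G × E / E(fully replicated).

Fit each 300 bp bin against G with a cumulative normal curve. Comparing strains at G = 0.25, 0.5 and 0.75 then removes differences in entry time.

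The switch should delay late regions between origins, which in cells accompanies less loaded PCNA and more single-stranded gaps. Evidence varies between laboratories, so she should have all these strains tested before fixing parameters.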